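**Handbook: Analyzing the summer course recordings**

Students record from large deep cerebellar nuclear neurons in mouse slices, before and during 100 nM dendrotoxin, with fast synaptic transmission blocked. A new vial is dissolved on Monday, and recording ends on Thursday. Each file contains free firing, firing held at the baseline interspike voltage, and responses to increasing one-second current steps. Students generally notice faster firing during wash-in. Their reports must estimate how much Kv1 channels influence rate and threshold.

These changes arise when dendrotoxin blocks potassium channels that oppose depolarization near threshold, so their size depends on both the channels and the potency of the toxin. When frozen stock is more than about four weeks old and little happens, a weakened reagent may be responsible, although that age limit is only a precaution from one laboratory's experience. Course stock is at most three days old, and the cells respond to it. Analyze the files as an ordinary paired comparison.

1. Keep every cell that meets the usual recording quality criteria, whatever its response. Selecting strong responders would inflate the estimate.
2. Measure spontaneous rate in the segments without injected current, since holding current itself changes the rate. Expect an increase of roughly 15 to 20 percent.
3. Take spikes for waveform analysis from the segments held at baseline interspike voltage. This keeps the sodium channel inactivation caused by depolarization out of the comparison.
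4. Align at least 50 spikes per condition at their peaks and average them. Read threshold where dV/dt reaches 10 V/s. Low noise and a fixed criterion matter because the expected drop is only about 1.5 to 4 mV.
5. Calculate the rate over the final 200 ms of each step and take the highest sustained value. Report it separately, because it can decrease while spontaneous firing increases.
6. Plot each cell's two conditions joined by a line. Spike width and the interspike voltage during free firing can move in opposite directions in different cells, which a mean would conceal.
7. Subtract baseline from toxin values within each cell, and report the mean differences with confidence intervals and the preparation date. Pairing removes baseline variation between cells.

Interpret the differences as the effect of blocking dendrotoxin-sensitive Kv1 channels. No replacement vial or further recording is needed.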